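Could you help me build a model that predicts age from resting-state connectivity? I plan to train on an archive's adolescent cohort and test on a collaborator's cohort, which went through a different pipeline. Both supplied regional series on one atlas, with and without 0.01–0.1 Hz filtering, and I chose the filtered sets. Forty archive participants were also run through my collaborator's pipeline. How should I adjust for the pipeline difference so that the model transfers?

Your adjustment depends on what was really done to these files. A set marked filtered can be a copy of the unfiltered one. You would then train and test on different frequency bands, and subtracting an average pipeline offset would not reliably repair that.

Start by calculating max|filtered − unfiltered| for every person under each pipeline. Wherever it is zero, the option had no effect. Next, plot spectra with the correct repetition times to see which sets actually lose their power above 0.1 Hz. Judge by that upper edge, as drift removal can mimic the lower one.

If you find a mismatch, rebuild both cohorts' features from verified unfiltered series, using a single filter. In your forty shared participants, transform correlations with z = arctanh(r) and measure each network's paired pipeline gap before and after rebuilding. Matching may move it by a few hundredths in z, although the evidence for that size is thin, so trust your own measurement.

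Estimate your adjustment from the gap that survives, and then train the model. If the spectra already agree, keep your current features.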